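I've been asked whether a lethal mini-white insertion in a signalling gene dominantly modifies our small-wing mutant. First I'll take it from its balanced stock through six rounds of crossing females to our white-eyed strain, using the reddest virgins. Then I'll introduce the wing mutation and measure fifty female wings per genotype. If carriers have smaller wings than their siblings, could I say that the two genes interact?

What I'd really have is an association between a marker and a phenotype. Assigning it to a gene requires the marker to have a single source. With two sources, recombination and a preference for the stronger can change which locus is being tested, without any obvious break in the pedigree.

My red flies might end up carrying a second insertion, alone or with the intended one. If it reduced wing growth, I'd put the wrong gene in our pathway. Nor can I assume that a wrong line would look normal. In jeb[k05644], the red second-insertion line has roughly a third more jeb mRNA, for no known reason, while the correct orange heterozygotes have roughly a quarter less. Both insertions are homozygous lethal.

That's only one stock, so PCR must decide which of my shades is right. I'll establish each shade separately as it appears, and test founders for the transposon–gene junction after they breed. Once a positive line gives a single pigmented shade, I'll confirm it and start the wing crosses, keeping any second-insertion line as an extra control.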